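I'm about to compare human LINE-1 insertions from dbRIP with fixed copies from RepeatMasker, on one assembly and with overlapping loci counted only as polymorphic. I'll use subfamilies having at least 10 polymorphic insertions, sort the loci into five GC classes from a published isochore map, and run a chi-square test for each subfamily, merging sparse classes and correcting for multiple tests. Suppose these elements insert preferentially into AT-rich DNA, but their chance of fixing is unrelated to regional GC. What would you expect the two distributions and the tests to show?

Consider what happens to one new LINE-1 copy. It lands preferentially in AT-rich DNA, segregates for generations, and is eventually lost or fixed. Under your assumption, the surrounding GC has no bearing on that outcome, so fixation thins the insertions by the same proportion in every class. The copy also stays where it landed, and regional composition barely changes over the few million years relevant to subfamilies that are still polymorphic. Both sets therefore retain the original insertion preference.

The isochore map could matter, since different methods draw different boundaries. But a boundary treats a fixed copy and a polymorphic copy at the same position identically. If both come from the same spatial distribution, any common map gives them the same expected proportions. A poor map could blur a real difference, but your scenario contains none to blur.

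Discovery is the other way the sets could diverge. RepeatMasker sees reference copies, whereas dbRIP combines surveys with differing sensitivities, and some apparently fixed copies will be unrecognized polymorphisms. That mislabelling mostly makes the sets more alike. A false difference would require detection to vary with regional GC, and with only tens of polymorphic loci it would have to shift class shares by roughly 15 to 30 percentage points. I see no reason to assume a bias that large, though it deserves a look if a well-populated subfamily stands out.

I would expect both distributions to be enriched in the GC-poor classes relative to their share of the genome, with similar proportions within each subfamily and noisier polymorphic counts. The chi-square tests should generally be nonsignificant after correction, with about one in twenty nominally significant beforehand. They compare the two sets with each other, so the shared AT preference will not register. In real data, that outcome would be consistent with GC-independent fixation, although the smallest subfamilies could exclude only large effects.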